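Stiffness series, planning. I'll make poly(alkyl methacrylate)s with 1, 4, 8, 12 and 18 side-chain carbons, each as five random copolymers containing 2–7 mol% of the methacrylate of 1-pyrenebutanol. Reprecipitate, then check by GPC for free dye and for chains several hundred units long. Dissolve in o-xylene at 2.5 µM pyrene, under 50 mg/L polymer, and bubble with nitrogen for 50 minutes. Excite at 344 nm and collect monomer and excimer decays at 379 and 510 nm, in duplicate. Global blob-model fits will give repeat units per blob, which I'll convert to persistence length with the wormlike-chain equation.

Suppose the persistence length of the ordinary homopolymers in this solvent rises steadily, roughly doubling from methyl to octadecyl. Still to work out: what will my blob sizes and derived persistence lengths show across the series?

An excited pyrene has roughly a couple of hundred nanoseconds to meet a partner. During that time it explores a limited volume, the blob, on its butyl tether. Nitrogen bubbling preserves that window provided the cell stays sealed, and below 50 mg/L its partners are almost all on the same chain. Dissolution and waiting simply leave an equilibrated coil. A stiffer backbone leaves the explored volume sooner, placing fewer repeat units within reach.

The main concern is whether the labelled chain still behaves like the homopolymer. At 2–7 mol%, only one unit in about 14–50 carries pyrene, and the flexible linker holds it away from the backbone. Also, o-xylene solvates pyrene well, discouraging the association that could contract the coil. To hide a doubling, these sparse labels would have to rival the effect of side chains on every other unit, which is unlikely. The five loadings provide a direct check: blob size should be approximately constant within each set, and any modest trend can be extrapolated to zero label.

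Long side chains could also slow the search, reducing blob size for a dynamic reason. However, the solvent, tether and dye are constant, and the fit estimates encounter rate separately from blob occupancy. This is more likely to bias absolute values modestly than to overturn the trend. Those values also depend on the blob dimension used in the wormlike-chain equation, which needs a consistent calibration.

Blob sizes should therefore decrease from methyl to octadecyl, from several tens of repeat units to roughly half to two-thirds of that, with smaller steps towards the long-chain end. The derived persistence lengths should rise correspondingly, by roughly twofold, tracking the unlabelled homopolymers, although neighbouring long-chain members may be harder to distinguish.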